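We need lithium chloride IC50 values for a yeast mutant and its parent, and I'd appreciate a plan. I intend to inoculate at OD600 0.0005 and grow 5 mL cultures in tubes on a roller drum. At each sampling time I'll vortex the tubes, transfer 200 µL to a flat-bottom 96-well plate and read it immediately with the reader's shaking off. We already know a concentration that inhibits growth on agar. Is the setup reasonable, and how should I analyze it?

Go ahead with that inoculum and a standard dose-response analysis. A start this dilute is a concern when yeast grow undisturbed on the floor of the well being measured. There they form separate microcolonies, and readings vary with where the colonies lie. Your cells grow in rolling tubes and enter the plate as a fresh suspension, so no such pattern can develop.

1. Prepare ten twofold dilutions of lithium chloride in medium, with the highest final concentration at twice your agar dose. Include untreated tubes for both strains and cell-free blanks.
2. Inoculate from log-phase cultures at 0.0005, keeping volume, temperature and drum speed the same throughout.
3. Follow the untreated parent until it begins to leave exponential growth, and sample every tube then. Let its curve set the time, because a thin start takes longer to get there.
4. Vortex, transfer and read promptly, as you proposed. Dilute any sample above the reader's linear range, subtract the blank and multiply by the dilution factor.
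5. Divide each value by the untreated value for the same strain. This helps keep a general growth defect from being mistaken for lithium sensitivity.
6. Fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)). Here y is normalized OD, x is log10 concentration and H is the slope, which is negative for a falling curve. Use these endpoint values because strongly inhibited cultures may yield no usable growth rate.
7. Check that the doses cover both plateaus, and shift the range if they do not.
8. Repeat with at least three independent starter cultures per strain, and compare the log IC50 estimates with confidence intervals.

Report the medium and sampling time alongside the values, since IC50 depends on both. Bear in mind that an assay lasting about a day can miss slight resistance.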